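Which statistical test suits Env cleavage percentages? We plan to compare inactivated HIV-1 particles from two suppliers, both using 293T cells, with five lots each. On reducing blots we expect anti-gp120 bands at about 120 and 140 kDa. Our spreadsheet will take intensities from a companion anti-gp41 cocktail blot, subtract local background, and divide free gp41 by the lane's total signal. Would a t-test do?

Best answer: Look at your denominator first. It asks a single detector to add up different forms of a target, and any form that the detector doesn't recognise drops silently out of the sum. Genome annotators get believable but low totals for repetitive DNA in this way, when their software finds scattered repeats and skips long tandem arrays.

Your missing term would be uncleaved gp160. An anti-gp41 cocktail can miss it while staining free gp41 strongly, so both suppliers could score near 100% whatever their true difference. This is unexplained and known from only one clone, so check your material.

Your 140 kDa band is probably that precursor. Test it with a membrane-proximal external region antibody whose epitope your strain carries, such as 2F5 at 2 µg/ml, alongside known gp160 and Env-free particles. Back this up with complete PNGase F digestion, looking for anti-gp120 products near both 60 and 90 kDa. If the assignment holds, change the spreadsheet to lower/(lower + upper), using unsaturated anti-gp120 intensities, and run your t-test on those approximate fractions, with one value per lot.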